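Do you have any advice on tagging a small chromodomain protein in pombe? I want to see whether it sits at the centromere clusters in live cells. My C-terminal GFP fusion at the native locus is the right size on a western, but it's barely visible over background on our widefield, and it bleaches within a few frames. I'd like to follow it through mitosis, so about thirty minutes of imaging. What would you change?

I'd retag with mStayGold, or another monomeric StayGold variant, at the native locus with a flexible linker of about ten residues. It is bright and much more photostable than GFP. Avoid the original dimeric StayGold, which could alter chromatin binding. mNeonGreen is a good alternative if you already have it, though it helps less with bleaching.

Also add Sad1-mCherry to mark the spindle pole body, where centromeres cluster in interphase. It lets you focus and stage mitosis without spending any green signal. Use a kinetochore marker such as Mis6 to follow the centromeres themselves through mitosis.

These changes are worth trying with your current strain too:

- Grow and image log phase cells in filter-sterilised EMM, since YES fluoresces. Use an ade6+ strain or plenty of adenine, because the red pigment also fluoresces.
- Use a 60x or 100x objective of about NA 1.4, with 2 by 2 binning if pixels stay near 130 nm or smaller.
- Start with low illumination, 200 to 300 ms exposures and seven planes 0.5 µm apart, every two minutes. Light the sample only during exposures, and deconvolve afterwards.
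- Mount on a 2% agarose EMM pad at 25 to 30°C, and pick long cells without a septum to catch mitotic entry.

Before rebuilding, take one long exposure beside an untagged strain. A faint spot next to the spindle pole body means you mainly need more signal. Diffuse nuclear fluorescence could mean the tag disrupts binding, which a western won't reveal. Check any known deletion phenotype, and try an N-terminal tag under the native promoter, particularly if the protein ends in a chromoshadow domain. Fading only in mitosis may be real, as Swi6 is partly displaced then.

If it's still too dim, try three tandem mNeonGreens or a more sensitive camera, or reconstruct mitosis from snapshots of many cells. I'd avoid overexpression, which can mislocalise chromodomain proteins.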